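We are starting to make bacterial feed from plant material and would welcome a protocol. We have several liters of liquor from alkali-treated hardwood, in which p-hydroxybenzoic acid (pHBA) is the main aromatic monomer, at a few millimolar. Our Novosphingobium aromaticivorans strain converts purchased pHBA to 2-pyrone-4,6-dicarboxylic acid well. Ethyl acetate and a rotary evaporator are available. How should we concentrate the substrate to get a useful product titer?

The customary route is to extract at pH 2, evaporate and neutralize the oil, but this appears to collect other acids that all demand base. You can end up with four times the ammonium that purchased pHBA needs, and much poorer conversion despite the additional aromatics.

Set the liquor to pH 5.5 instead, and extract twice with an equal volume of ethyl acetate. Verify recovery, as your liquor's pretreatment may affect it. Wash the pHBA out of the solvent with plain water, using about twenty 200 mL portions per 1.6 L and topping up the solvent to keep at least 500 mL. Evaporate the washes to about 75 mM pHBA, then neutralize with ammonium hydroxide.

Now divide ammonium molarity by pHBA molarity. This is your acceptance test, and it should be near 1. Otherwise, repurify or dilute. Keep total ammonium, including pH control, under roughly 100 mM.

Prepare medium with 45 mM pHBA and 50 mM glucose, and add it gradually so reactor pHBA stays below 20 mM. The procedure has had little replication, so confirm nearly mole-for-mole conversion before scaling up.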